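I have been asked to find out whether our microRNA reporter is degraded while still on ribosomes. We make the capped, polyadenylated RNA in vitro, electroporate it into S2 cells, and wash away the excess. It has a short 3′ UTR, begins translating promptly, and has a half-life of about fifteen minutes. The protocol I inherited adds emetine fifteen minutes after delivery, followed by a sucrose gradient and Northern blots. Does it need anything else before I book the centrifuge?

Fragments get swamped when transcription keeps supplying full-length mRNA. If this reporter came from a gene, I would stop transcription for about one half-life before freezing ribosomes. But ours arrives as a single dose, so nothing replaces it, and about half will have decayed when emetine goes in. Actinomycin D would add nothing.

I will follow the protocol, giving emetine at 100 µg/mL for ten minutes, running the gradient, and probing both ends of the coding region. I am looking for shortened polysomal RNA that only the 3′ probe detects.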